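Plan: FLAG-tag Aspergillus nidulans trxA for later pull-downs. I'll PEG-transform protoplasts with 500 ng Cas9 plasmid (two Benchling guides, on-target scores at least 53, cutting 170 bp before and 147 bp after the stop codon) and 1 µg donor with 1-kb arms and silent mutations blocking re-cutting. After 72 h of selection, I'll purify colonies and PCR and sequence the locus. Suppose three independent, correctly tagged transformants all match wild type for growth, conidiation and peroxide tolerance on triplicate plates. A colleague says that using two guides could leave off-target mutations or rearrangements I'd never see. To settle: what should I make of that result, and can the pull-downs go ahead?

A second guide does add possible off-target sites, and locus sequencing won't see distant changes. But the genome is only about 30 Mb, so close matches to either guide are unlikely, and Cas9 cutting elsewhere should be rare. The likeliest mishap from two cuts roughly 320 bp apart is deletion or inversion of the intervening piece, which the locus PCR and sequence have excluded.

For hidden damage to mislead me, it would have to alter TrxA or its partners while leaving growth, conidiation and peroxide tolerance normal. A random mutation or rearrangement would not be shared by three independent transformants, so it would have to be a recurrent off-target event that also happened to affect this particular biology. That is too remote to justify genome sequencing.

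Loss of TrxA function impairs growth, development and peroxide resistance, so the matching phenotypes are good evidence that the tagged protein works. The strains are sound, and the pull-downs can go ahead, using one transformant, keeping the others for confirmation and running the untagged parent as the background control.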